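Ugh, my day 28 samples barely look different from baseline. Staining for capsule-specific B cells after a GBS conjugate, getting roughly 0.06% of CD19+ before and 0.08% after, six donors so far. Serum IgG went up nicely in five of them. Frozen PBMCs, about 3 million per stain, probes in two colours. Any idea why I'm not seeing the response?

Most likely background is hiding it, as 0.06% is high for baseline and total CD19+ includes lots of weakly binding naive and IgM cells. Regate your existing files on live IgD-negative, IgM-negative memory cells (or IgG+), taking only bright double positives, and compare each donor's paired counts.

The capsule's sialic acid may also bind B cell Siglecs, which passes dual-colour and decoy gates. Next run, compare with and without 10 µg/mL anti-Siglec-9 before the probes. Add a streptavidin decoy, titrate the probes down and stain 5 to 10 million cells. Include tubes pre-blocked with 100-fold excess unlabelled polysaccharide, since specific staining should fall with the matching serotype but not an unrelated GBS one.

If nothing blocks, labelling may have damaged the epitopes. Check that your responders' sera bind the probe by ELISA, and relabel more lightly if they don't.

If the probes pass, try an IgG ELISpot after five days with R848 and IL-2. Serum IgG comes from plasma cells, so memory needn't rise in proportion.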